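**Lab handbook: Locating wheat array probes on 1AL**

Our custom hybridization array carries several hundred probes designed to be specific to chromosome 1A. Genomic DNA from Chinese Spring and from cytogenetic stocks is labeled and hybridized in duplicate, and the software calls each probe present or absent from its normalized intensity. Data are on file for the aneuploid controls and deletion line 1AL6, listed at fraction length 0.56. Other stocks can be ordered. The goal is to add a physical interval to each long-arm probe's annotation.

1. Confirm the arm. Keep probes whose signal falls to background in stocks lacking 1A or 1AL, because cross-hybridization with 1B or 1D would hide a loss.

2. Hybridize 1AL1 (0.17) and 1AL3 (0.61) before annotating anything. This step matters most. Calling every probe with signal in 1AL6 proximal would misplace some, because that line retains part of the sequence missing from 1AL3. Like PCR, an array detects sequence anywhere in the genome, whereas cytology measures only the shortened chromosome. Duplicates and aneuploid controls cannot reveal the difference.

3. Sort the lines by breakpoint and check that losses are nested. A probe absent from a longer arm must be absent from every shorter one. Follow several known distal probes spread along the arm, since a single one may miss a retained piece.

4. If a line reproducibly breaks the order for several probes, stop using its breakpoint, because it does not mark what the DNA lacks. Check its records for other aberrations. 1AL6 also carries a 2BS deletion, although translocation remains an unconfirmed explanation for its extra markers.

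5. Assign intervals from the consistent lines, for which ordinary scoring holds. Signal in both 1AL1 and 1AL3 means the centromere to 0.17. Signal in 1AL3 alone means 0.17–0.61. Signal in neither means 0.61–1.00.

6. Compare the intervals with linkage positions or syntenic order to catch systematic errors. Expect broad agreement with some exceptions.

7. While only 1AL6 data exist, label absent probes as distal and present probes as "1AL, bin unresolved", keeping the latter as distal candidates. Do not group the absent probes into a sub-bin, since they may be widely scattered.

The evidence on 1AL6 is limited, and neither the error rate nor the behavior of other seed lots is established. To check our lot, look for probes present in 1AL6 but absent from 1AL3.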